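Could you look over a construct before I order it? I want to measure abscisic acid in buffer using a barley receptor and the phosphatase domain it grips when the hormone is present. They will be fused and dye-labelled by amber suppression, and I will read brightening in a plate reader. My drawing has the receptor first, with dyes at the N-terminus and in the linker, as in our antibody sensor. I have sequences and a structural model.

Drop the linker dye, and let the tryptophans decide the order. The signal arises when hormone binding frees the dye from contact with tryptophans. Count them in each domain, check in your model which are accessible, and put the richer domain first.

Two dyes help some antibody sensors, but here they may quench each other whether or not hormone is bound. That can shrink the response even if you have plenty of protein.

Build a short N-terminal tag with one amber codon, a flexible spacer of about eight residues, the richer domain, about fifteen flexible residues, the other domain and a C-terminal purification tag. Try ATTO520 first.

Read equal sensor concentrations without hormone (F0), at saturation (Fsat) and in 7 M guanidine hydrochloride with 100 mM DTT (Fden), and include a solvent control. If Fden/F0 is near one, change the dye or its position. If it is high but (Fsat − F0)/(Fden − F0) is small, work on release.

These rules come from a single rapamycin-binding pair, so test both orders if possible.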